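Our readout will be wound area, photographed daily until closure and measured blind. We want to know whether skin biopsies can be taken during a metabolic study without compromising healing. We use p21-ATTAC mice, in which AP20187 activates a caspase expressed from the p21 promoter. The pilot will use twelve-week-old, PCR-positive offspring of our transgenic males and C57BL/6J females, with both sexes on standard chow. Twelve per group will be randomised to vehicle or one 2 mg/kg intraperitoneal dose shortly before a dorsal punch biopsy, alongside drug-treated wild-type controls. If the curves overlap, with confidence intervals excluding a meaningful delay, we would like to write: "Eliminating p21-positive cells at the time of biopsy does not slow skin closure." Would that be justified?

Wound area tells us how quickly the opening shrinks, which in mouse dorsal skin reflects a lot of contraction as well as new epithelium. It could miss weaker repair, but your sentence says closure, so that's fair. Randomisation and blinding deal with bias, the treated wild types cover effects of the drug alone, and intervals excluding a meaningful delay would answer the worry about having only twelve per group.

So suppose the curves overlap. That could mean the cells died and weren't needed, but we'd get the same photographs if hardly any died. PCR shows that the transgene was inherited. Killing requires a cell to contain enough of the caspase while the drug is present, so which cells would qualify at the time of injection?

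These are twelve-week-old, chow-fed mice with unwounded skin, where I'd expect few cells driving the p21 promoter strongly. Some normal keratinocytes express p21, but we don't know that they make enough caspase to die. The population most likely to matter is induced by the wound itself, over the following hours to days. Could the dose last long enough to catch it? It might, but even perfect timing won't help if the cells hold too little caspase, and that makes me look at your breeding. With C57BL/6J mothers, every PCR-positive pup has the transgene on just one chromosome. You would be pairing the lower gene dose with a single injection, then interpreting an absence of effect.

I can't reason my way to whether that is too little; here we depend on what has been found experimentally. Wound-edge p21 tends to appear within a few hours, and dosing at wounding can delay healing over roughly three days in homozygotes, yet do nothing evident in heterozygotes. That rests on little evidence and isn't consistent across laboratories, so low expression is a suspected cause and a second copy is no guaranteed cure.

So no, you could say only that this injection didn't meaningfully slow closure in heterozygous mice. I'd mate carriers together, identify homozygotes with a copy-number assay, and compare drug with vehicle in both genotypes on your existing schedule, watching the early days most closely. Take some additional wounds at 24 hours and count p21-positive cells in each skin layer. Unless they are depleted, matching curves can't tell you that they are dispensable.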